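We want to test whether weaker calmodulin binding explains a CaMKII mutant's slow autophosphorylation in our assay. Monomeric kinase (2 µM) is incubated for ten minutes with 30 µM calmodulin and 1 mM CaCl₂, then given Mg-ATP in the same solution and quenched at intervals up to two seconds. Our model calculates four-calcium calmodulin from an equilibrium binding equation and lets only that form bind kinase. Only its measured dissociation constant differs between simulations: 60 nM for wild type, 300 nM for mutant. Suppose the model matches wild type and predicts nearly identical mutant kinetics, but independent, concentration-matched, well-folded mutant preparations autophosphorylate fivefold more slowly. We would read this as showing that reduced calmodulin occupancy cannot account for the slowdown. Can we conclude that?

The inference rests on whether both kinases are really close to saturation when ATP arrives. Matching wild type offers little evidence for that by itself, so the concentrations have to carry the argument.

Filling 30 µM calmodulin takes 120 µM calcium, leaving about 880 µM free, far above what its sites require. Nearly all calmodulin should therefore carry four calcium ions, and omitting partly loaded forms, which could matter at low calcium, costs little here. The kinase can take up only 2 µM, leaving at least 28 µM free. The measured dissociation constants then give occupancies of about 99.8% for wild type and 98.9% for mutant. Even if phosphorylation between monomers requires calmodulin on both partners, the predicted rate difference is only about 2%.

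An equilibrium calculation could mislead in a two-second reaction if binding began with the reaction. Here it has ten minutes beforehand, and ATP is added to the same solution. Mg-ATP may bind some calcium and supply competing magnesium, but ATP arriving with its magnesium should leave calcium in large excess. Nucleotide could also shift calmodulin affinity. However, a fivefold slowdown would require occupancy to fall to about 45% even with both partners involved, implying a dissociation constant near 35 µM, over a hundred times the measured value. Modest differences between binding and assay conditions cannot bridge that gap.

Independent, concentration-matched, well-folded preparations make a bad batch or unequal enzyme input an implausible explanation. The mutant might exchange calmodulin faster, or be activated less effectively once it is bound, but those concern the behavior of an occupied kinase and are compatible with the proposed claim.

The conclusion is justified as worded: under these assay conditions, reduced calmodulin occupancy cannot account for the fivefold slowdown.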